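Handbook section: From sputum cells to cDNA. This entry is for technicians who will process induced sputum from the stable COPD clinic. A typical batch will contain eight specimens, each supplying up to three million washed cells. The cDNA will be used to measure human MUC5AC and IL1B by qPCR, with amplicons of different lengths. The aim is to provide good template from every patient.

The essential step is bead vortexing before the RNeasy Plus Mini genomic DNA eliminator column. Without it, bacterial DNA remains in the extract and is measured as RNA. With it, that DNA is undetectable by endpoint PCR.

1. Divide the cells into portions of one million. Larger loads need their own clearance check before you commit specimens to them.
2. Add RNeasy Plus Mini lysis buffer at the recommended volume. Do not switch to TRIzol, Direct-zol or NucleoSpin TriPep, which all require several DNase treatments even when beads are used.
3. Add mixed 0.5 and 1.0 mm ceramic beads, and vortex for a full 5 minutes. Do not substitute 3 mm glass beads, which leave some DNA behind.
4. Centrifuge at 12,000 × g for 1 minute to settle the beads and debris.
5. Transfer the supernatant to the eliminator column, and purify RNA from the flow-through. Leave out DNase. Clearing a standard extract by digestion can take six rounds, costs a third to half of the total nucleic acid, and gives higher Ct values, especially for longer amplicons.
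6. Test the PCR polymerase with universal bacterial primers and no template. Some commercial enzymes contain bacterial DNA and would make clean samples look contaminated.
7. Use those primers on RNA that has not been reverse transcribed, since human primers cannot reveal bacterial DNA. Include an extraction blank to detect reagent contamination, and RNA spiked with bacterial DNA to show that amplification works.
8. Record the absorbance as total RNA. Bacterial RNA is not selectively removed, so the figure can overstate the human share.

If a blank gives a band, trace the contamination, and if the spike fails, repeat the test. If a sample's band persists with clean blanks, use DNase and retest. When the controls behave and the sample has no band, make the cDNA.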